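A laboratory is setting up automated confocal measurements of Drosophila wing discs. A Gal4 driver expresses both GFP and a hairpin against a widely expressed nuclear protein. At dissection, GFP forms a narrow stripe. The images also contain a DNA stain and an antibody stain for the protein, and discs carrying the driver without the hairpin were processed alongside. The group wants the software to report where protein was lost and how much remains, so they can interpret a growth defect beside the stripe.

Most people would first make a GFP mask and divide the antibody signal inside it by the signal just outside. To see why this can fail, consider how each signal arises.

GFP becomes visible when recent Gal4 activity exceeds a detection threshold. Protein loss depends on hairpin production, both present and past, and on protein turnover. Nothing requires silencing to share GFP's threshold. A dark cell can therefore be depleted by weak or earlier Gal4 activity. In the ovary, for instance, c587-driven RNAi can deplete GFP-negative cap cells, even when flies are reared at 18°C and shifted to 29°C as adults. That evidence is qualitative, and a wing driver needs its own map.

Write the control intensity in region r as C(r) = B + kP(r), where B is background, k is staining efficiency and P(r) is normal protein abundance. If a fraction f(r) remains after RNAi, the knockdown intensity is K(r) = B + kP(r)f(r).

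Even with uniform P and background removed, the inside-to-outside ratio gives f(inside)/f(outside). It is correct only if the neighbors are untouched. Comparing matching regions between genotypes instead cancels k and P:

f(r) = [K(r) − B] / [C(r) − B].

The procedure follows from this.

1. Rear both genotypes on the phenotyping schedule, and stain and image them identically.
2. Segment nuclei by DNA, and define regions using landmarks independent of Gal4.
3. Measure each sample's background and calculate f everywhere, especially in GFP-negative regions.
4. Use a region as an internal staining reference only after showing that it is spared.
5. Repeat with an independent hairpin, and stain younger discs for earlier depletion.
6. Attribute the phenotype to the whole depleted territory.

If f is low beside the stripe, the growth defect may reflect those cells' own protein loss. Testing that requires another driver or regional rescue, also checked by staining.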